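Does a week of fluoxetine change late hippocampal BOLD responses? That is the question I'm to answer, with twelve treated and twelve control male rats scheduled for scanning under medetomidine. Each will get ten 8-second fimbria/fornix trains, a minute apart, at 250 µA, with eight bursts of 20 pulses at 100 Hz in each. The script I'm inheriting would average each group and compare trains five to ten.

Averaging has to wait. With this protocol, roughly half of sessions have a drawn-out first hippocampal response, and those also have larger late responses. An unequal share could imitate a fluoxetine effect.

I'll overlay each session's stimulated-side dorsal hippocampal trace, normalized to initial baseline, score recovery before train two while blinded, and report each group's counts. If the control classes have closely similar late responses, I'll pool. Otherwise I'll try comparing treatments within one class. Whether that improves the answer is unsettled, and fluoxetine could itself shift the mix, so the pooled result goes next to it.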